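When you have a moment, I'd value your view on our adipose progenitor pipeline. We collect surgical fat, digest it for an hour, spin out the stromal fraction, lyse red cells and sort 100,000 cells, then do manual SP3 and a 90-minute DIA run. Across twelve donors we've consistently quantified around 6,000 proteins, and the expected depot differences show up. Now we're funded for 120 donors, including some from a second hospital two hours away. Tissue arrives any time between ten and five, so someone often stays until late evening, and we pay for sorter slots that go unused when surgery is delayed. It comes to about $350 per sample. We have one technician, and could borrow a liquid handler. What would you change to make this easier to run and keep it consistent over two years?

I'd cryopreserve the stromal fraction and sort in batches, which frees the sorter from the surgical schedule. Freeze in 90% FBS with 10% DMSO at about 1°C per minute, store in liquid nitrogen, and thaw six to eight samples per booking. Wash thoroughly to remove serum proteins.

First, split five or six donors into fresh and frozen arms, comparing recovery, subset proportions and depot differences, since freezing can select among progenitors. Include intact tissue held overnight in medium at 4°C. If that passes, next-morning processing for both hospitals solves transport and late evenings. If only freezing passes, use a same-day courier and a later shift. If only the hold passes, sort fresh in fixed next-day slots.

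Bank sorted pellets at minus 80°C and run SP3 in plates balanced for hospital and clinical group, keeping each donor's depots together. Include a pooled lysate on every plate and inject a pooled digest every ten runs, making enough of both for two years. Reserve single collagenase and antibody lots, and log time from excision.

I'd skip the borrowed liquid handler unless you can use it for every plate, since a few plates are manageable with a multichannel. Keep your SP3 chemistry and DIA method, which already work well.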